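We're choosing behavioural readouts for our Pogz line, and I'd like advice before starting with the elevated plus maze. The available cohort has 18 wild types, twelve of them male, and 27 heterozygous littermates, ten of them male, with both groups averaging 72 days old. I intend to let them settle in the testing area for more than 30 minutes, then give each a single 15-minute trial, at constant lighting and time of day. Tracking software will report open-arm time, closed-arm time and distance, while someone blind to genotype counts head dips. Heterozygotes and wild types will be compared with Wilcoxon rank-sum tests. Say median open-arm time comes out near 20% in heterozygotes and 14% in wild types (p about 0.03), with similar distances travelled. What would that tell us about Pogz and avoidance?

It would be moderate evidence that losing one copy of Pogz reduces avoidance of the open arms. Heterozygotes would be spending about 180 seconds there against 126 for wild types, and the similar distances argue against their simply being more active.

The unequal sex ratios deserve a quick calculation, since females make up 63% of your heterozygotes and 33% of your wild types. If females explore the open arms more, pooling will favour the heterozygotes. However, the groups differ in composition by only 30 percentage points, so only about three tenths of any sex difference carries into the genotype comparison. To produce your whole six-point gap, females would have to exceed males by about 20 points, with males near 7% and females near 27%, for example. This arithmetic is rough for medians, but it shows the scale required. Sex differences in mice on this maze are generally much smaller and vary in direction. A more plausible difference of three to five points would shift your estimate by roughly one to one and a half points, leaving most of the effect in place.

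You can therefore use the cohort you have. Mark the sexes on the plot and specify beforehand a rank-sum test stratified by sex (the van Elteren test), which removes that small contribution without any extra animals. A p value of 0.03 could move somewhat in either direction, so give the effect size and its confidence interval too.

The maze is a sensible readout to start with, and the matched ages, constant conditions and littermate controls support the comparison. I would describe the result as a modest reduction in anxiety-related avoidance in Pogz heterozygotes, amounting to nearly a minute more in the open arms per trial. More frequent head dips in the heterozygotes would strengthen that interpretation.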